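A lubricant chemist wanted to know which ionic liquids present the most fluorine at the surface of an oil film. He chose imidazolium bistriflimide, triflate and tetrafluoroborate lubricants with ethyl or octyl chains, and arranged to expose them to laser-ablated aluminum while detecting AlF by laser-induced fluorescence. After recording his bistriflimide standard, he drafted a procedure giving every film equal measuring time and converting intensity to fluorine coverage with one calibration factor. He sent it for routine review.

The single calibration factor has to go. Each anion has its own AlF response, and the differences can exceed a factor of ten. Short-chain triflate exposes nearly as much fluorine as bistriflimide, also in CF₃ groups, yet his procedure would report it as almost bare. Tetrafluoroborate would look fluorine-rich despite much lower exposure. Triflate may trap aluminum by coordinating strongly, but that is unproven and supplies no correction formula.

The revised procedure should run as follows.

1. Assign each anion an empirical signal ratio r against the bistriflimide of the same cation. Begin with 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Pilot any new anion, allowing for less than a tenth of what exposure predicts.

2. Lengthen averaging by 1/r for signal shot noise or 1/r² for background noise. Triflate may need about 14 or 200 times the standard's duration.

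3. Measure faint films first at high fluence, around 42 J/cm² at 532 nm.

4. Alternate film and standard at equal fluence, integrating over ablation–probe delay and excluding the late AlF scattered from walls.

5. Confirm surprisingly low yields with independently sourced lubricant that has passed proton and fluorine NMR checks.

Even within one anion, he should not label the result coverage. Octyl chains hide fluorine much more than they suppress AlF, probably because energetic projectiles penetrate them. To judge the depth sampled, he should add a lower fluence and compare yield ratios with ratios of bulk fluorine number density and of exposed fluorine. The latter is its fraction of solvent-accessible area among atoms first struck by a 0.18 nm radius probe traveling along the beam. Drift toward that surface limit at lower fluence suggests shallower sampling, whereas values well under both limits implicate chemistry.

These planning figures derive from one instrument and a handful of salts, with the reactive plume species unidentified. He should verify them locally and keep them away from fluorinated cations and other projectiles.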